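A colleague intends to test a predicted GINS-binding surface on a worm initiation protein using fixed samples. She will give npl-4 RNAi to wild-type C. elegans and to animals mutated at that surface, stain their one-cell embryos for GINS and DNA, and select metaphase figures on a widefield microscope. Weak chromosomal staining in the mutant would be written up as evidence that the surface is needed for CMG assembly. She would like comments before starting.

The weak point is selecting only metaphases. Embryos depleted of SLD-2 recruit GINS and CDC-45 and are defective in activation, yet they may reach mitosis with little CMG despite npl-4 RNAi. An antibody reports that endpoint just as a fluorescent tag does, so weak staining would not identify the step that needs this surface.

Fixed samples also cannot show one embryo gaining and then losing GINS. She should cross in tagged GINS and histone and film from meiosis II through first mitosis. The mutant belongs beside wild-type, DNSN-1-depleted and SLD-2-depleted embryos, all under npl-4 RNAi.

If mutant chromosomes acquire GINS and then lose it, metaphase scoring should go. The condensed chromosomes of the female pronucleus may serve instead. GINS lingering through delayed decondensation points toward an activation fault, to be backed by bound CDC-45 and diminished early EdU labelling. A delay without GINS, given normal licensing, favours her assembly model.

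I recommend making the movies first and holding the staining series until she has seen them.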